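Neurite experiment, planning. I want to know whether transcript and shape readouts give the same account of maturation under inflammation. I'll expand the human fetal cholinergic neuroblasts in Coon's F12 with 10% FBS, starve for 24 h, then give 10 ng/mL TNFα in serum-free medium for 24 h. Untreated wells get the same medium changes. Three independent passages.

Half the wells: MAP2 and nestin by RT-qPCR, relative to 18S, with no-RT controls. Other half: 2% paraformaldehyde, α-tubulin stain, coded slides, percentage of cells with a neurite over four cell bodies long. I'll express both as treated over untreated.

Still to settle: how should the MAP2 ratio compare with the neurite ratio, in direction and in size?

MAP2 qPCR averages transcript over all cells. The neurite score counts cells crossing a length threshold, so a small shift in length can change it considerably, especially from a low baseline. Outgrowth also draws on existing protein and can lag behind transcription.

Could TNFα raise both ratios just by killing immature, starved cells? Doubling the neurite-bearing fraction that way would require losing at least half the culture while sparing cells with long neurites. That is unlikely at 10 ng/mL for 24 h, an ordinary signalling dose that most cells survive unless NF-κB or protein synthesis is blocked. Starvation itself is shared with the controls.

Expect the ratios to agree in direction, with no reason to match in size. If TNFα promotes maturation, both should exceed 1, with nestin below 1. If it holds maturation back, expect the reverse. The neurite ratio may move further if few control cells reach the threshold.

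Plot log2 ratios side by side for each passage, and count consistent direction across all three as agreement.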